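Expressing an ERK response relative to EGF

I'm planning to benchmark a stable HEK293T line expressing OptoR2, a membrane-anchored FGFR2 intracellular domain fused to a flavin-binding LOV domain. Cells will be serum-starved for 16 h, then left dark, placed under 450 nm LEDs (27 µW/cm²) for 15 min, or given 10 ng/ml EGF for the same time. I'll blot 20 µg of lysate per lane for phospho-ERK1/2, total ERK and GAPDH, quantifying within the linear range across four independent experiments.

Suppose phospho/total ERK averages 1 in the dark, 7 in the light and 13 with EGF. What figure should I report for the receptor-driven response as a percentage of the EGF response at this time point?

I need to decide first what counts as a response. Both stimulated samples include the phospho-ERK already present in starved, dark cells, so dividing 7 by 13, which gives 54%, would credit both stimuli with signal they did not produce. The increments are 6 for light and 12 for EGF.

Could some of the light increment bypass the receptor? Blue light can excite riboflavin in the medium and generate oxidants that activate ERK, and LEDs can warm a plate. But 27 µW/cm² for 900 seconds delivers only about 24 mJ/cm², whereas such photochemical stress generally takes doses on the order of joules per square centimetre. Heating at this power is negligible too. To lower my answer by ten percentage points, light alone would have to add more than the entire basal signal, which is unlikely. Illuminated parental cells would document this, but I would expect them to stay at baseline.

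I also wonder about activity in the dark, since a membrane-anchored kinase can signal without stimulation. Any such leak is included in the baseline of 1, and because EGF is given to the same line, that baseline applies to both arms. The thirteenfold rise with EGF shows that the pathway has plenty of room to respond. Leak would matter for describing total receptor activity, but it does not invalidate a comparison of the induced responses.

I would therefore report 50%, calculated as 100 × (7 − 1)/(13 − 1). I would describe it as the light-induced, baseline-subtracted increase in phospho/total ERK relative to that produced by 10 ng/ml EGF at 15 minutes, calculating the percentage within each of the four experiments to give the mean and its spread.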